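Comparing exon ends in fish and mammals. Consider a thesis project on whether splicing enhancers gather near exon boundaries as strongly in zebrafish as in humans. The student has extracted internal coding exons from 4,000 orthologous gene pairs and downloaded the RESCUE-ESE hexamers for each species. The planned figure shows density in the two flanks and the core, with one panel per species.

Pairing each genome with its own list would probably understate or reverse enrichment in the fish. Most zebrafish hexamers are C-rich and A-poor, unlike many verified enhancers, and favour amino acids that zebrafish boundaries avoid. Yet those boundaries closely resemble mammalian ones. Dividing by core density leaves this bias intact, so test the lists first.

1. Compare the base composition of shared and species-specific hexamers with coding sequence and verified enhancers.
2. Using halved exons trimmed to whole codons, regress each amino acid's frequency on boundary distance across codons 2 to 34. Separating the twofold and fourfold blocks of leucine, arginine and serine gives 23 groups.
3. Score each group's codon count across all hexamer frames as (observed − expected) / standard deviation, using random sets with genomic codon frequencies.
4. Rank-correlate scores with slopes. A sound list gives a negative value.

Where slopes agree between species but an oddly composed list correlates positively, scan both species with the human list and with the small shared set, repeating step 4 for each. The density bias is inferred, so check how the answer changes between lists, and report the suspect motifs separately.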